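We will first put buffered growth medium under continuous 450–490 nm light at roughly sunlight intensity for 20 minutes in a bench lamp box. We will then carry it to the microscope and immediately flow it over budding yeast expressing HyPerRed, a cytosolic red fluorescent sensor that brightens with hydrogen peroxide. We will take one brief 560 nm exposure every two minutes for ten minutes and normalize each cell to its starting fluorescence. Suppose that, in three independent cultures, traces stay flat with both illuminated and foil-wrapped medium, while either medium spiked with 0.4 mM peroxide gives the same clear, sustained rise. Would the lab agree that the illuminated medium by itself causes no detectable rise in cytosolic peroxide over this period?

Blue light excites any riboflavin in the medium, which can oxidize other ingredients and generate peroxide, so we should consider whether that product could vanish on the way to the microscope. Flavin triplets and singlet oxygen last microseconds, and superoxide generally disappears within seconds, but hydrogen peroxide usually persists for tens of minutes or longer. A short walk therefore preserves it. The species we lose would matter for cells under the lamp, whereas our claim concerns only the medium afterwards.

Could the sensor miss a rise? Peroxide enters yeast and oxidizes the probe within seconds to a couple of minutes, and flowing medium keeps renewing the supply. Five or six frames over ten minutes should catch that. The matching, sustained responses to the spike also show that delivery works and that illuminated medium neither disables the sensor nor rapidly destroys added peroxide. Admittedly, 0.4 mM is forty times a plausible photochemical yield of 10 µM, and cells might scavenge such a small dose without brightening. But that would still be no detectable cytosolic rise, and we are not claiming that the medium is free of peroxide.

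We might also worry that imaging creates or conceals a signal. Flavins absorb almost nothing at 560 nm, and a handful of brief exposures should drive very little chemistry. Appreciable bleaching would pull the foil control downward, yet it stays flat. HyPerRed is sensitive to pH, but the medium is buffered, and acidification would have to cancel oxidation in both size and timing in three cultures while leaving the spiked response unchanged. That would be a remarkable coincidence. Differences in sensor expression, meanwhile, divide out when we normalize each cell.

We would agree, with good confidence. Given those results, the illuminated medium by itself causes no detectable rise in cytosolic peroxide over these ten minutes, and the experiment can go ahead as planned.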